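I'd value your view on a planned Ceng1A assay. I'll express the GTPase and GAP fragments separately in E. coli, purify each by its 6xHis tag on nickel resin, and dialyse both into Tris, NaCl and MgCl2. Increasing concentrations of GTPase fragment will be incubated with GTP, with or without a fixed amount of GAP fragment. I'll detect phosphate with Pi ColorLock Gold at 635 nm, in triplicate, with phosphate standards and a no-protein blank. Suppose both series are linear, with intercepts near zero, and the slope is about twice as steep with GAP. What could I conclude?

Malachite green assays such as ColorLock were developed for clean enzyme reactions in phosphate-free buffer. They assume that phosphate comes from the enzyme of interest and that the substrate survives the acidic detection step. Your Tris dialysis suits the method, and the kit's stabilizer and a no-protein blank containing GTP deal with background hydrolysis. The less certain assumption is purity, because a single nickel step can carry over E. coli enzymes that hydrolyse GTP.

Contamination of the GAP preparation would matter if it supplied the extra phosphate. However, you hold GAP constant, so its own activity or any phosphate it carries would add the same amount at every GTPase concentration. That would raise the intercept and leave the slope unchanged. A steeper slope with an intercept near zero shows that the extra activity depends on both preparations.

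Contamination of the GTPase preparation would scale with concentration and could contribute to the basal slope, which matters because small GTPases often turn over slowly. To explain the doubling, though, the GAP fragment would have to stimulate that bacterial contaminant, which is much less likely than stimulating its partner domain. Unresponsive background activity would instead make you underestimate the true fold stimulation.

You could conclude that the GAP fragment stimulates GTP hydrolysis by the GTPase preparation about twofold under these conditions, most plausibly by acting on the Ceng1A GTPase domain in trans. This is a measure of overall turnover at one GAP concentration, so it need not be the maximal effect, and it does not establish regulation within the full-length protein. I would next titrate GAP within a linear time course, then use a GAP arginine-finger mutant to probe the mechanism and a nucleotide-binding mutant of the GTPase to establish how much basal activity is its own.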